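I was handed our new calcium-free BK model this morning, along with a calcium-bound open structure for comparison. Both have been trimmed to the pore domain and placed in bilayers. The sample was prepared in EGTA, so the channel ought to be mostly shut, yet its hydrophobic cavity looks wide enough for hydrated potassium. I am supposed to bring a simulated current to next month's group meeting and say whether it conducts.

A quick run with the backbone held could wrongly tell me it is open. Drying may need the S6 helices to approach and turn hydrophobic residues inward, which side-chain freedom alone cannot supply. I will restrain only for the first 50 ns, then free both proteins for at least 200 ns without voltage, extending until water counts and geometry plateau. Unrestrained replicas at 300 mV come afterward. If hydration and current both drop well below the calcium-bound control, I will report the relaxed pore as non-conducting and describe the starting model separately.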